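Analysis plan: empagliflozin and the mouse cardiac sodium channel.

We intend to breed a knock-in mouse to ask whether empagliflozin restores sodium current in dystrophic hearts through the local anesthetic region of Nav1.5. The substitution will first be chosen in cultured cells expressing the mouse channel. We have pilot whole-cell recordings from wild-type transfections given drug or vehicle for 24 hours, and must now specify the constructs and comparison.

Peak current after prolonged incubation and washout reflects how many channels are at the surface and how readily they open. A drug can raise that number through contacts that differ from those used for acute block. F1760A, the customary block mutant, may therefore retain some enhancement and give an ambiguous answer.

Our primary construct will be the mouse equivalent of human Y1767A, located by alignment, because that substitution removes enhancement by empagliflozin. The F1760A equivalent will be secondary. The supporting evidence is limited, so we will confirm the effect before breeding.

Every transfection will supply both treatment arms. We will record after washout in about 15 mM external sodium, holding near −140 mV with full availability verified.

The endpoint is mean treated current density divided by mean vehicle density. A mixed model, nesting cells within transfections, will test the construct-by-treatment interaction. Pilot variance will determine the sample size needed for a modest effect.

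We will advance the tyrosine substitution only if wild type responds and the mutant loses that response while retaining usable baseline current and gating.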